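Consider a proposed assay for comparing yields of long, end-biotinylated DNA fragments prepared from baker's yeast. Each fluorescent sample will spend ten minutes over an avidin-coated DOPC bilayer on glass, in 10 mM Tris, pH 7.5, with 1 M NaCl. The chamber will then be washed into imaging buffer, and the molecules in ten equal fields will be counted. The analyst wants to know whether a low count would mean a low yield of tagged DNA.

The detail that stands out is avidin paired with molar salt. To see why it matters, write the count on an uncrowded surface approximately as

N = c × a × r + B.

Here c is the concentration of tagged DNA, a describes specific capture during loading, r is the fraction retained through buffer exchange, and B is the nonspecific count. Reading a small N as a small c assumes that capture and retention are both adequate.

For biotinylated actin on avidin-coated bilayers at pH 7.5, capture depends strongly on salt. A dense layer forms within minutes at 50 mM KCl, but almost nothing binds in ten minutes at 1 M KCl. Binding also remains sensitive to later salt changes. DNA in NaCl need not follow that pattern, but if it does, a will be tiny and a good preparation will look like a failure.

The equation tells us how to separate these possibilities.

1. Hold c fixed by dividing one DNA preparation among four avidin-coated chambers.
2. Assign two chambers to 50 mM KCl and two to 1 M NaCl, all in 10 mM Tris, pH 7.5. This tests capture.
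3. Before adding DNA, block one chamber of each pair with free biotin. Its count estimates B.
4. Load for ten minutes, rinse each chamber with its own loading buffer, and count equal areas. Unblocked minus blocked estimates specific capture, without any salt change to confuse it.
5. Exchange into imaging buffer and count again. The corrected count afterwards, divided by the corrected count before, estimates r.

Wherever the blocked chamber is also covered, treat binding as nonspecific and try neutravidin first. If all four are sparse, check the reagents, including the DNA labelling, and then try neutravidin. Keep 1 M NaCl if it gives abundant molecules and a bare control. If only 50 mM KCl does, adopt that for loading. Finally, try neutravidin if the exchange removes molecules. If r is near one, compare all the preparations under the chosen conditions.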